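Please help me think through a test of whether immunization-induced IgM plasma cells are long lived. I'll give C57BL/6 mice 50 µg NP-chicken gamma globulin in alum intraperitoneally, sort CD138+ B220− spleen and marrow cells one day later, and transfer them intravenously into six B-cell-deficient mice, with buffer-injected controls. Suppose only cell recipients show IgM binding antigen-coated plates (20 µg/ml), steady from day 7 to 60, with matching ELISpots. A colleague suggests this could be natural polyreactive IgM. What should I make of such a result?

Transfer tests the longevity of induced plasma cells only if they already exist when you sort. One day after protein in alum, responding B cells are just becoming activated. Plasmablasts take roughly three to four days to appear, and mature B220-negative cells longer. Your gate will therefore contain almost entirely plasma cells that predate immunization.

That makes your colleague's explanation a strong one. Spleen and marrow normally contain natural IgM secretors, and pentameric IgM can bind densely coated, haptenated protein through avidity alone. ELISpots share that weakness, while buffer recipients have essentially no antibody and show only that the IgM came from donor cells. Contaminating activated B cells could mature after transfer, but very few would be antigen-specific, so they are an unlikely source.

I would read the result as persistence of pre-existing, probably natural IgM-secreting cells, with no evidence that immunization induced them. Add naive and alum-only donors, which I expect would give much the same signal. Then sort several weeks after immunization and require NP-specific IgM above those controls, normalized to total IgM and checked against unrelated antigens and by free-hapten competition. An EdU pulse during the first week, followed by a chase, would help establish that the surviving cells arose after immunization.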